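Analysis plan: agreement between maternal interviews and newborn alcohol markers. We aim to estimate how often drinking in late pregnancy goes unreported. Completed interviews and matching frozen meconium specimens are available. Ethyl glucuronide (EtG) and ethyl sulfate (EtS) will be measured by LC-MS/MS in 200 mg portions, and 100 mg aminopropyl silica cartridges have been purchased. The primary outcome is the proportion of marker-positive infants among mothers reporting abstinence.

Because interferences could misclassify infants near a cutoff, cleanup will separate both markers from the matrix. A single methanolic elution will not be used, since either 5% ammonium hydroxide or 5% formic acid brings impurities along.

Specimens will receive deuterated standards, be homogenized in 0.5 mL methanol, mixed with 1 mL acetonitrile and centrifuged. Cartridges conditioned with methanol and 1% aqueous formic acid will be loaded, rinsed with methanol and dried. Fresh solutions will follow in this fixed order, at 1 mL each.

1. Ammonium hydroxide (25%) in **acetonitrile**, 5:95, will elute EtS, leaving EtG and impurities retained.
2. Methanol with **1%** formic acid, then plain methanol, will carry impurities to waste, followed by 3 minutes of drying.
3. Methanol with **3%** formic acid will elute EtG.

Eluates will be evaporated separately to avoid ammonium formate, then combined in 100 µL of 0.1% aqueous formic acid.

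We will first assay all fractions from spiked blank meconium, because other sorbent brands may behave differently. Calibration will be matrix-matched, as matrix effects can still exceed 20%. We will then apply prespecified cutoffs and report the proportion with a 95% confidence interval.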